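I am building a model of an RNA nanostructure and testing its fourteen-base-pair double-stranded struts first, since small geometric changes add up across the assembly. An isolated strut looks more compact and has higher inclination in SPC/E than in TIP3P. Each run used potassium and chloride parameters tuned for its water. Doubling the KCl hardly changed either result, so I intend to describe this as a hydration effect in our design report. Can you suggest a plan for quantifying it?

Exchange the ion parameters between the two waters before you assign anything to hydration. The K⁺ tuned for SPC/E tends to bind more in the major groove and at phosphates, plausibly compacting the helix by screening backbone repulsion. Your salt test does not exclude this. Inclination levels off once counterions offset roughly two-thirds of the RNA charge, but it still depends on their parameters.

1. Prepare four systems, covering each water with each ion set. Use the mismatched pairs only for diagnosis, and keep matched pairs for your design work.

2. Give all four the same RNA force field, box size and ion numbers. Box size alters contact counts, and excess salt can shift inclination by around a degree.

3. Start with about a microsecond per run, and use independent replicates to measure noise. Average inclination over the central ten pairs. Avoid end-to-end length, which fraying distorts.

4. Write I(water, ions) for each mean, with S for SPC/E and T for TIP3P. Calculate D1 = I(S,S) − I(S,T) and D2 = I(T,S) − I(T,T). The ion effect is (D1 + D2)/2. Subtract it from I(S,S) − I(T,T) to obtain the water effect. If D1 and D2 differ beyond noise, report a water–ion interaction.

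5. Histogram each cation's distance to its nearest RNA atom. Set shell boundaries at the minima, near 3.5 and 6.3 Å, and count the occupants. The ion explanation holds if the SPC/E set raises both binding and inclination in either water.

Expect ions to explain the larger share, with some contribution from water. That expectation rests on little evidence, which is why your own four systems matter. They will not tell you which setup is more realistic, and the answer should not be carried over to magnesium buffers or the folded junctions of your assembly.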